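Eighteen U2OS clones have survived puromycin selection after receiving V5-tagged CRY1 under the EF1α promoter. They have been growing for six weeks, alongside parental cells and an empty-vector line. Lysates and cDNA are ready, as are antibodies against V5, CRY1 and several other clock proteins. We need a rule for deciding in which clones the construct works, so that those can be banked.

The rule follows from what sets the strength of a band. At steady state, protein abundance equals the synthesis rate divided by the degradation rate constant. Let e be endogenous CRY1 synthesis and t be transgenic synthesis, both relative to parental synthesis. Let d be the degradation constant relative to parental, assumed for simplicity to be the same for both forms. Then:

Total CRY1 relative to parental = (e + t) / d.

The usual screen assumes that e and d stay at 1, so any expression raises the total. But CRY1 inhibits CLOCK-BMAL1, which lowers e. It also reduces the PER proteins that protect CRY1, which should raise d. Whenever d exceeds e + t, the total falls below parental. This can accompany a more than tenfold rise in mRNA and stronger repression, possibly because CRY1 represses better with less PER. **Increased total protein therefore cannot be required, even in a first pass.**

The screen must instead establish presence and activity.

1. Advance every clone with full-length V5-CRY1, including faint ones.
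2. Compare equal loads from matching culture formats on a CRY1 blot, exposed for parental levels or less. Quantify the slower tagged band, the native band and their sum. A weaker native band is encouraging.
3. Measure DBP mRNA in all V5-positive clones against both controls. Calculate 2^(−ΔΔCt), where ΔΔCt is the clone's target-minus-reference Ct difference minus the control's. Avoid glycolytic references such as GAPDH, since CRY can repress that pathway.
4. Check that PER1 and PER2 proteins fall and BMAL1 rises.
5. Rank by repeatable repression beyond control variation and by fit to this pattern, ignoring the phenotype you will study. Reject clones without tagged protein or a target response.
6. Where total protein is low, test total mRNA for silencing and check for epitope masking by V5.

Bank several independent clones, labeled as having increased activity. The decrease rests on little evidence, and faster degradation is a proposal that a half-life measurement could test, so accept low totals without demanding them.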